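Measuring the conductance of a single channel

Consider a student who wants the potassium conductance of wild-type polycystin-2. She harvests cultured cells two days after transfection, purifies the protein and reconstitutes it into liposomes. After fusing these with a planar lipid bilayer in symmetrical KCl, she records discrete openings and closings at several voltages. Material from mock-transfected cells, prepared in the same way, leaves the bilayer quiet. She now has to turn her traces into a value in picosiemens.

An electrical recording detects only the working channels present in the membrane being clamped. In intact Xenopus oocytes, wild-type polycystin-2 can remain undetectable for five days, yet give current seven days after injection of about 90 ng of mRNA. Slow delivery to the surface is a possible, unproven reason.

The student, however, placed purified protein directly into her membrane and can already resolve its openings. Delivery to a cell surface plays no part, so her two-day harvest calls for neither longer expression nor an activating mutation. The standard analysis applies.

At each voltage, construct an amplitude histogram and fit the closed and open peaks with Gaussian curves. Subtract the closed level from the open level to obtain the unitary current, i, leaving out events too brief to reach full amplitude through the filter. Plot i against voltage and fit the linear region to i = γ(V − E_rev). With current in picoamperes and voltage in millivolts, multiply the slope by 1,000 to obtain picosiemens. Repeat in independent bilayers, and report the salt concentration with the result.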